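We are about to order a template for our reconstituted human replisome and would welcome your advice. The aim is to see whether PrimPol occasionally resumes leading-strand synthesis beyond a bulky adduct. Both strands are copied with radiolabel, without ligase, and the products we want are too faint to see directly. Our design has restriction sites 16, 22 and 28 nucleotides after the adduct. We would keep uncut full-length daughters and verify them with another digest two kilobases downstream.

Your three sites all crowd the region where lagging-strand daughters can also escape cutting. Those contaminants would pass your verification too, being duplex two kilobases downstream. Spread the sites to about 20, 50 and 85 nucleotides, since re-priming gaps can extend beyond that. Digest with the nearest one, two or three enzymes, then examine survivors by native followed by denaturing electrophoresis. Take the narrowest window that eliminates Okazaki fragments while preserving both stalled and restart strands. This spacing rests on qualitative yeast evidence. PrimPol may restart closer, so recalibrate with that series and treat recovery as a minimum.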